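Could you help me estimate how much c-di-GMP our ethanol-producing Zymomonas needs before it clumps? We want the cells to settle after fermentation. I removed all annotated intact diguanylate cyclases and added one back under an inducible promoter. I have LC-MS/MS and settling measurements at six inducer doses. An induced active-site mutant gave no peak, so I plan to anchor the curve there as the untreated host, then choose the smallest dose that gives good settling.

Each of your readings arises from the host's remaining synthesis, its degradation and whatever the introduced protein does. Even a dead cyclase can change that balance, taking a nearly wild-type pool below detection. Your anchor could thus lie below the host's real starting point, distorting the curve and the increase you think you need. The evidence is limited and inconsistent across labs, so test this before fitting.

1. Repeat the doses with the deletion host carrying empty vector, active enzyme or mutant, plus wild type carrying empty vector. Match antibiotics and growth phase. Measure settling in all four, since inactive protein can affect phenotypes too.

2. Anchor the curve on the empty-vector host. This is the essential change. At each dose, active minus empty is the net gain, and mutant minus empty is the dead protein's effect. Reserve active minus mutant for testing dependence on catalysis.

3. Enter nondetects as upper bounds. If only the mutant is undetectable, its fold drop is at least the baseline divided by the detection limit. If the empty-vector host is undetectable too, report no detectable accumulation under those conditions, with the limit.

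4. If the host retains a pool, search its cyclase pseudogenes for whole catalytic domains past the stop or frameshift, and for alternative starts nearby. These may still supply enzyme.

5. Express candidates out to the intact ortholog's stop, with tags on both ends to expose fragments. Compare their c-di-GMP with empty vector and constructs missing the domain. Delete positives from your host and compare with the immediate parent to establish their native contribution.

6. Verify levels with a riboswitch reporter across fermentation times and media.

Then plot settling against measured c-di-GMP for the empty-vector and active strains, displaying the mutant separately. Choose the lowest dose that reliably meets your settling target.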